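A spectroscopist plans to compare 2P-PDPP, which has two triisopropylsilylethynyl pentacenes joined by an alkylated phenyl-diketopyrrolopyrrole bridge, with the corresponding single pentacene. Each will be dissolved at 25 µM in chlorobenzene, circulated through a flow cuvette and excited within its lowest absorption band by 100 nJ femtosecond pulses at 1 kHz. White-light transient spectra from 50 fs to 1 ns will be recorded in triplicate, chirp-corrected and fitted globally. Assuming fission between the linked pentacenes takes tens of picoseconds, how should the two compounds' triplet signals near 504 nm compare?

2P-PDPP should show a strong triplet absorption near 504 nm that grows over tens of picoseconds, whereas the single pentacene should show little or none within 1 ns.

In the dimer, one excited singlet becomes a pair of triplets on the linked pentacenes. This is spin-allowed and easily outruns ordinary singlet decay, so the global fit should show the singlet features disappearing as the triplet band rises. The single pentacene has no partner and crosses to the triplet only slowly. Its spectrum will remain that of the singlet, which lives roughly 10 ns and contributes some overlapping absorption.

Could separate molecules supply the partner instead? At 25 µM they are roughly 40 nm apart, and diffusion-limited encounters occur about once every few microseconds, so fewer than 0.1% of excited molecules meet another within the measurement window. Appreciable aggregation is also unlikely at this dilution in chlorobenzene, a good solvent for compounds bearing bulky silyl and alkyl groups. The dimer's rapid triplet rise can therefore be assigned to intramolecular fission.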